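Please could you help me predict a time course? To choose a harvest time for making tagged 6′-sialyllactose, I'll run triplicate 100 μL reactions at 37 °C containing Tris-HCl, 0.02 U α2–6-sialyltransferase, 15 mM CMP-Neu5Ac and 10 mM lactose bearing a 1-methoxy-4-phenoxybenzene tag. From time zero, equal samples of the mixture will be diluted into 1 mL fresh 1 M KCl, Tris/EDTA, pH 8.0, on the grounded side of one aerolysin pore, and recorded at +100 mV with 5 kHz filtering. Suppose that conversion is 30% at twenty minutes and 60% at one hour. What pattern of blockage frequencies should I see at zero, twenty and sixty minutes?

Blockage frequency is approximately proportional to the concentration of molecules that enter the pore and stay long enough to be resolved. Tagged lactose is small and neutral, so it should give few detectable events. Sialylation adds bulk and a negative charge, so +100 mV draws the product in from the grounded side, and the aromatic tag helps prolong its stay.

CMP-Neu5Ac and released CMP are also anions, but they are small and lack the tag, so their passages should mostly be too brief to register with 5 kHz filtering. The time-zero sample, which contains the most donor, will show any background from it.

The reaction contains 0, 3 and 6 mM product at the three times. Equal dilution preserves those proportions, and dilution into 1 M KCl should make further reaction negligible during recording.

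You should therefore see few or no blockages at zero, a clear population of product blockages at twenty minutes, and about twice that frequency at sixty minutes: roughly 0:1:2 above background, with unchanged blockage depth and duration.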